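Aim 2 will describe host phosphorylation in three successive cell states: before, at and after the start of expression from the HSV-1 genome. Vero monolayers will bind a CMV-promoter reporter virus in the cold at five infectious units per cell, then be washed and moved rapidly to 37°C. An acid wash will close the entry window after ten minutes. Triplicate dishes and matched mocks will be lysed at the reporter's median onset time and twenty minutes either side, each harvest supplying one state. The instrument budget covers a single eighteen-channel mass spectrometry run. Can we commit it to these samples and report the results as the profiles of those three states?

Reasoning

Three times, two treatments and three replicates fill eighteen channels, so the layout works. At five infectious units per cell, about 99% of cells should be infected if that titre holds under your short entry window. Cold, warming and acid will all disturb phosphorylation, but matched mocks cover much of that.

The harder issue is whether cells that admit virus together also begin expressing it together. After the acid wash, capsids still have to reach nuclear pores and release their genomes. Each cell then works to silence those genomes while tegument proteins push back. Cells receive different numbers of virions and occupy different cell cycle stages, so that contest ends at different times. I would expect onset to spread over an hour or more, quite possibly several, while your whole series spans forty minutes.

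At the median, half the cells have by definition turned on and half have not, with perhaps few actually at the transition. Twenty minutes either side probably shifts those proportions only modestly. A lysate averages them, so a brief phosphorylation event at onset would be diluted across all three harvests, and replication would not separate it. Reporter detection also lags transcription, so even some negative cells will already have started.

I would not commit the run on this basis. I'm fairly confident it would give three overlapping mixtures, reportable as times after entry but not as three cell states. First image single cells under this exact protocol to measure the onset distribution. Then place the harvests where cells are mostly negative, mixed and mostly positive, and report a population time course with the positive fraction stated for each.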